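In gel shifts with bacterially expressed GST fusions of Drosophila CTCF, the 11 zinc fingers alone miss some predicted sites that an equal mass of full-length protein binds. It is tempting to treat the DNA-binding domain as a stand-in for the whole protein, but doing so can make you discard sites that CTCF binds in vitro.

**Where does this apply?**

It happens at some Bithorax complex sites, while the fingers bind others, so one working positive control does not validate their negatives. Whether it extends to other loci, vertebrate CTCF or other zinc-finger proteins is unproven, so allow for it there too.

**Why do the fingers miss sites?**

The cause is unproven. Residues outside the fingers might help bind DNA, or the fingers-only preparation might contain less active protein and reveal only strong sites. Screening with full-length protein helps either way.

**How should I screen?**

Use full-length GST-CTCF, starting at 0.2 μg per reaction. Bacterial expression yields active protein. Include GST alone and an unrelated probe as negative controls, and a known site as a positive control.

One workable recipe uses radiolabelled 150–250 bp probes. Bind for 15 minutes at room temperature in PBS at pH 7.4 with 5 mM MgCl2, 1 mM ZnCl2, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/μl poly(dI-dC). Run a 3.5% native polyacrylamide gel in TAE at 4 °C and 12 V/cm for 3 hours.

**What if I already have negatives from the fingers alone?**

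Treat them as inconclusive, and rerun those probes with full-length protein, scoring them only when the controls behave. If a candidate shifts, count it as bound in vitro. If it does not, score it as unbound under these conditions.

**Does a shift mean that CTCF occupies the site in cells?**

Not necessarily. Most of the Bithorax complex sites that shift are also enriched by chromatin immunoprecipitation (ChIP), but some show little or no enrichment. Screen with full-length protein, and confirm by ChIP before calling a site occupied in cells.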